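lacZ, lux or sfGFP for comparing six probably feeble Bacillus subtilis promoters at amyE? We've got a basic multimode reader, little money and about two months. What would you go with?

I'd go with lux, provided your reader measures luminescence. Bacillus has almost no background light, so weak promoters show up well, and the full luxABCDE operon needs no substrate or lysis. Single-copy sfGFP is likely to disappear into autofluorescence.

Use a version with ribosome binding sites adapted for Gram-positives, available cheaply from the Bacillus Genetic Stock Center. Check the integration site, because the popular pBS3Clux goes into sacA. If that's acceptable, use it for all six. If amyE is essential and you can't get a suitable lux vector within a week or so, choose lacZ in pDG1661 rather than spend your time rebuilding a vector.

Keep the ribosome binding site and cloning junctions identical, and build promoterless and Pveg controls alongside. Linearise the plasmids before transformation, confirm integration by PCR, and keep two or three independent clones each. At amyE, loss of the halo on starch plates flooded with iodine is an easy screen for double crossovers.

Dilute exponential precultures to an OD600 of about 0.02 and grow 150 µL per well at 37 °C with shaking, in white, clear-bottomed plates. Read OD and luminescence every 10 to 15 minutes with a one-second integration, or every 30 to 60 minutes from a separate shaker if the reader can't incubate. Compare medium-blanked light per OD at matched growth stages on three separate days. Keep Pveg several wells away, since its light can swamp feeble neighbours.

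An insert can itself raise or lower the reporter's background, for example by blocking read-through, so treat readings within a few-fold of the promoterless control as unresolved. For those, use the same fragment with each candidate -10 element inactivated as the baseline. For SigA promoters, change the conserved A at -11 to T (other sigma factors need different changes). A reproducible drop shows activity, even if the intact fragment reads no higher than the promoterless strain.

LacZ is the better choice if your reader proves insensitive or the promoters fire late in stationary phase, when falling metabolism dims lux. ONPG is cheap and can be incubated for hours, and the fluorescent substrate MUG gives considerably more sensitivity if you can read at about 365 nm excitation and 450 nm emission. I'd pick sfGFP only to study cell-to-cell variation by microscopy.

Allow three to four weeks for strains and two for measurements, which leaves a fortnight for repeats. Read your first clones straight away so there's time to build any mutants.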